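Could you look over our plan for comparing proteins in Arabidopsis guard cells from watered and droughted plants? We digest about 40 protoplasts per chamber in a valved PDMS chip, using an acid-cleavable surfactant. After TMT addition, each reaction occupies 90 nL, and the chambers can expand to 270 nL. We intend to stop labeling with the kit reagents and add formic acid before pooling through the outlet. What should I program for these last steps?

Program a one-hour Tris quench in place of the kit's hydroxylamine. Inside PDMS, hydroxylamine followed by formic acid can darken the channels and form bubbles that displace sample or block flow. The primary amine of Tris consumes spare TMT and avoids this problem, even in TEAB buffer.

1. After an hour of labeling, add 30 nL of 200 mM Tris, pH 8, to reach 50 mM.
2. Shake for a full hour. The familiar 15 minutes may not even cover mixing on a chip.
3. Add 120 nL of 10% formic acid to reach 5%. The resulting 240 nL fits your chambers.
4. Hold at 40 °C for 55 minutes to cleave the surfactant, then pool and desalt on C18.

The incompatibility has only been described qualitatively on one platform, and these Tris conditions may not be optimal. Before using protoplasts, photograph a blank chip after each addition and confirm that it stays clear. In a spare reaction, add unlabeled peptide after the Tris incubation. If it gains tags, quench longer or use more Tris.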